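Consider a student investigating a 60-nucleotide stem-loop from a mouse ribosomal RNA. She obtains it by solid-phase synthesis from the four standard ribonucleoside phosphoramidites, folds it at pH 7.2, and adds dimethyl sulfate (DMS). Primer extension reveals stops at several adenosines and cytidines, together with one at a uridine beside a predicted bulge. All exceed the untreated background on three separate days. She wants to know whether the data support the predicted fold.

A hurried report might label the uridine a possible pseudouridine, assigning the molecule a base that was never put into it. That suspicion belongs to RNA made in cells, where enzymes install pseudouridine and reproducible DMS stops at U may reveal it. Even there, findings differ among laboratories, and candidates should be verified by mapping with the carbodiimide CMCT. The student's molecule was assembled from standard building blocks, so no such test is needed.

She should follow the customary analysis. After confirming positions against a ladder, she subtracts the untreated background, normalizes the intensities, and averages her replicates. She uses A and C values as folding restraints and marks G and U as missing in that input. The prediction gains support if reactive bases cluster in the loop and bulge while the stem remains comparatively quiet, although low reactivity alone does not prove pairing.

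The extra band stays in her figure as an ordinary uridine whose surroundings may make it unusually reactive.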